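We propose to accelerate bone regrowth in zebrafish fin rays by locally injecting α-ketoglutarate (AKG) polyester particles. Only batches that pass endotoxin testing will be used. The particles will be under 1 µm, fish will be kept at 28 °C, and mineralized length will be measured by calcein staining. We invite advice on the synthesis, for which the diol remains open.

Endotoxin would be most reviewers' first objection, but your batch testing covers it. The open choice matters more, because whatever a resorbable material is built from ends up being administered to the tissue, where it may oppose the intended treatment.

Fin osteoblasts and macrophages could ingest these particles and receive one diol per AKG. Stunted regrowth might then be blamed on the metabolite.

Please make tolerability, rather than slow hydrolysis, your stated selection criterion. In cell culture, 1,10-decanediol particles inhibit osteoblast differentiation and intensify stimulated macrophages' inflammation, probably partly through diol toxicity. With 1,8-octanediol, differentiation improves and macrophages change little. Begin with equimolar octanediol and AKG, heated at 120 °C under vacuum for 36 hours. Since fish may differ, add a dose pilot that scores inflammation, and require more mineral than with vehicle, free diol or size-matched PLGA.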